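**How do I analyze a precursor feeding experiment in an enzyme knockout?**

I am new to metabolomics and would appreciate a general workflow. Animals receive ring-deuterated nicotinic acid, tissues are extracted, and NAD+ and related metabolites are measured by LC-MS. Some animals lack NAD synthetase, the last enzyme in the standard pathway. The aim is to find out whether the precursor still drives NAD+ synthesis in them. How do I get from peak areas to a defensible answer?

**Accepted answer:** A quick tally of labeled NAD+ could declare the precursor inactive when it has actually raised NAD+ considerably. Nicotinic acid can form nicotinic acid riboside (NAR), whose base BST1 swaps for unlabeled nicotinamide. The product, nicotinamide riboside (NR), becomes NAD+ without synthetase, leaving the label behind.

1. Trace which atoms survive every plausible route, exchanges included.
2. Run vehicle and dosed knockouts, ideally with the same two groups of wild types. Without vehicle animals, you cannot distinguish added unlabeled NAD+ from the existing pool.
3. Use standards to turn the M+0 through M+4 areas into absolute amounts per tissue mass, and correct for natural abundance. Percent enrichment will not do.
4. Within each genotype, compute Δ = mean(dosed) − mean(vehicle) for unlabeled, labeled and total NAD+, each with a confidence interval.
5. Judge pool expansion by Δtotal, whether or not label appears. This is the decisive step.
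6. Measure the isotopologues of NAR, NR and nicotinamide in those same extracts to see where the label drops out.

Now read the pattern. A mostly labeled gain indicates that the ring was kept, and in wild types it shows that the tracer worked. Expect mainly M+3 from a d4 precursor, as redox cycling strips one deuterium. A positive Δtotal close to ΔM+0, with elevated labeled NAR and unlabeled NR, argues for base exchange. If those intermediates are unchanged, leave the route unassigned, since the tissue might simply be consuming less NAD+. Also watch for labeled nicotinamide, which exchange can insert so that it resembles direct incorporation.

Support for the bypass is still thin and concerns mouse small intestine after large oral doses. BST1's Km for NAR is roughly 2.5 mM, so it probably matters where the enzyme is plentiful and NAR builds up. Test your own tissue and dose. To establish that BST1 is responsible, show that removing it as well abolishes the rise.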